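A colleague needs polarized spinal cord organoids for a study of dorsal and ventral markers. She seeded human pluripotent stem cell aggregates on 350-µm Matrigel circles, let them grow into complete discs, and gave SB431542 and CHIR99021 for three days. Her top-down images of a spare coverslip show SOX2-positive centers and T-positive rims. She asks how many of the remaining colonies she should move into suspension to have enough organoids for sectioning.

That number depends on how many colonies have protruded, which her images cannot tell her. Her islands were full at induction, and full islands mostly become domes. Domes usually have a SOX2 center and T edge too, so the staining offers no reassurance about shape.

She should first take confocal side views and count only colonies with a localized protrusion above a flat base. She should expect few. Domes have not been shown to be incapable of forming organoids, but she should not plan her supply around them.

The main correction is to induce the next batch earlier. She should feed the morning after seeding, inspect that afternoon, and start when most islands are at least about half covered but still show bare matrix. If they have already filled, she should reseed with fewer cells. After three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily, most colonies should protrude. She can then detach those gently without enzymes and grow them individually in low-attachment wells with 20 ng/mL bFGF for six days.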